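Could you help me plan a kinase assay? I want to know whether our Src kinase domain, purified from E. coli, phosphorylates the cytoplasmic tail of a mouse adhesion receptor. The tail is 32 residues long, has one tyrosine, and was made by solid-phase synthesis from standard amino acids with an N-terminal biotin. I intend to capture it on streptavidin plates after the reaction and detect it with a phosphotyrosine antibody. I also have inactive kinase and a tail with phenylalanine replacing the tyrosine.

Most people would incubate the tail with kinase and ATP and look for a signal above the usual controls, and that is the right plan here.

Extra work is needed when the substrate itself was expressed in E. coli, whose kinases can phosphorylate it before the assay begins. Your tail was assembled chemically from unphosphorylated amino acids, so it starts without phosphate. It needs neither phosphatase treatment nor a map of existing sites. Only your enzyme came from bacteria, and the ordinary no-substrate control covers any signal it contributes.

1. Set up the complete reaction with tail, kinase, ATP and magnesium in your usual buffer. Include a known biotinylated Src substrate in a separate tube to show that the enzyme and detection work.

2. Prepare matching reactions without kinase, without ATP, without tail and with inactive kinase. Add one with the phenylalanine variant in place of the normal tail.

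3. Take samples at several times, such as 0, 5, 15 and 30 minutes. Stop each with EDTA in excess over the magnesium.

4. Capture equal amounts of peptide, staying below the binding capacity of the wells. Wash thoroughly, because Src phosphorylates itself and any enzyme left behind could bind the antibody.

5. Probe with the antibody, using BSA as the blocker, and read the plate within its linear range.

6. Subtract the buffer blank and plot signal against time for each condition. Repeat the experiment with independently assembled reactions.

If the signal rises with time, requires ATP and active kinase, and is absent with the phenylalanine variant, conclude that Src phosphorylates that tyrosine in vitro. If only the known substrate responds, the tail is not detectably phosphorylated under these conditions. Whether the receptor is a Src substrate in cells needs a separate experiment.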